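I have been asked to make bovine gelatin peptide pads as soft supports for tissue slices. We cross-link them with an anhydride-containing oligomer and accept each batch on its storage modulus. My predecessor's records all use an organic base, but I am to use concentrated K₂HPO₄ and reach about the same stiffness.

Most people would vortex all three stocks at once. However, concentrated phosphate forms a precipitate with the peptide, and cross-linking around it gives weak, irregular pads. Adding phosphate last should risk the same thing. I will therefore mix one part 0.87 M phosphate into four parts 37.5% peptide for at least 30 s, until perfectly clear. Then I will add five parts 7% oligomer in DMF, vortex for 5 s and cast. Clearing is not established for every gelatin, so I will try a little of ours first.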